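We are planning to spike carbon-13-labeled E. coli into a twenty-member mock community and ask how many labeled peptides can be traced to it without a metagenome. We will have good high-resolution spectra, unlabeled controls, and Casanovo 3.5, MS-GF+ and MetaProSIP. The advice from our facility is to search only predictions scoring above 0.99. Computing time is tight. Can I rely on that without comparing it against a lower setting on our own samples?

Yes. Your community type, label and software are the ones for which this advice holds, so you can skip the comparison.

With a lenient cutoff, the database fills with sequences absent from the reference proteins. Some weigh exactly what an E. coli peptide weighs, earn a better MS-GF+ score and walk away with its spectrum. You may still detect the label, but under a sequence that does not match E. coli. False discovery control does not undo that exchange. Excluding those entries beforehand gives the spectra back to the reference peptides. They are most likely sequencing mistakes, but the benefit does not depend on proving that.

Proceed in this order:

1. Generate Casanovo predictions from your unlabeled controls. Use only material with 5% carbon-13 or less, as de novo sequencing breaks down between 25% and 99%.

2. Drop every prediction scoring 0.99 or below, and make the database from the remainder. This is the step to get right. If you postpone it until after a search that saves only the best match, the beaten peptides will be missing from your results.

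3. Search your samples against that database with MS-GF+, accepting matches at a 1% spectrum-level false discovery rate.

4. Give the identifications to MetaProSIP to determine labeling.

5. Count labeled peptides that match E. coli reference proteins in at least two samples.

You will forfeit some peptides that 0.95 would have found. Even after those losses, expect your tally of labeled reference matches to be roughly a tenth higher.

A comparison becomes worthwhile if you later move to diverse natural communities, weaker spectra or different programs, where 0.99 is not assured of being best. You would then search a few replicates afresh at two cutoffs and loosen the filter if it lost more than it gained. For this mock community, set it above 0.99 and run the search once.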